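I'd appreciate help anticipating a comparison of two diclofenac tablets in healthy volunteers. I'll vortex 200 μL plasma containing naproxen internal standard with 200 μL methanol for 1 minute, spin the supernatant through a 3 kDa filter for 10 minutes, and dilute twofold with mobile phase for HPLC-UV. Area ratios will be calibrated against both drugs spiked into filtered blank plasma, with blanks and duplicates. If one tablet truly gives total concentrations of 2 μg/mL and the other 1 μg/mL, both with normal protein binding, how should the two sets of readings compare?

My first thought is that diclofenac is over 99% protein bound, and a 3 kDa filter retains albumin, so filtering native plasma would leave almost nothing to measure. Here, though, methanol comes first. At about 50%, it disrupts albumin binding and precipitates much of the protein, so I expect most of the diclofenac and naproxen to be released and pass through.

I also notice that the standards use filtered plasma, so they miss any drug loss with the precipitate. Equal-volume methanol is a fairly mild precipitation, and naproxen may not track that loss exactly. This could bias absolute values, but changing the comparison would require recovery to differ between 1 and 2 μg/mL. Those are only about 3 and 7 μM against roughly 600 μM albumin, so I expect the same fractional recovery. The fourfold dilution leaves about 0.25 and 0.5 μg/mL, within ordinary HPLC-UV reach.

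I therefore expect readings in a ratio of about 2:1, reflecting total drug and lying reasonably near 2 and 1 μg/mL. Spiking whole plasma before extraction would establish the absolute recovery, but the twofold difference should survive as planned.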